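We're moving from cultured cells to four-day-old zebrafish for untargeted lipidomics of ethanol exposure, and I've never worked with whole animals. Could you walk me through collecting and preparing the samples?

I'd start with one larva per tube and about 12 per group, each from a separate well. On a sensitive instrument, one can give as many usable features as a pool, without blending normal and malformed animals. This varies between labs, so first compare one, two and ten spare larvae, checking saturation and coverage after quality filtering. If singles lose lipids you need, use six pools per group, each from a separate dish.

Spread at least three clutches across all treatments, seal the plates to limit ethanol evaporation, and collect at the same time of day.

Chill the larvae on ice following your approved euthanasia protocol, rinse twice in cold water, and transfer them into solvent-resistant bead tubes. Remove the liquid, snap freeze and store at -80 °C.

For extraction, bead homogenize in 225 µL of cold methanol containing labeled lipid standards. Add 750 µL of MTBE, shake cold for 20 minutes, add 190 µL of water and spin at 14,000 g for five minutes. Dry a fixed volume of the upper layer under nitrogen and redissolve in about 100 µL of 1:1 isopropanol and acetonitrile. Randomize the order, and include extraction blanks and a pooled QC diluted to match your samples.

The big difference from cells is the lipid-rich yolk. Ethanol can delay development and yolk use, so apparent lipid changes may simply reflect leftover yolk. Photograph each larva before freezing so you can match its profile to length, yolk area and edema, and normalize per larva. Whole larvae suit a first survey, but if your question concerns body tissues, dissect off the yolk before freezing.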